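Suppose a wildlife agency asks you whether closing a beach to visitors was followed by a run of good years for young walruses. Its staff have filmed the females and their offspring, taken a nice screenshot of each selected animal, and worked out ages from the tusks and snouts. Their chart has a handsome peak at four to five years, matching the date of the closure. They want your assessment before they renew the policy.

Before you credit the closure, ask what else could build that peak. Hold a pencil across your view and tip it toward you. Its apparent length is its real length times the cosine of the tilt. Tusks behave the same way, and in a screenshot you can seldom tell. Older animals slide down into the middle classes, where they pass for strong recruitment.

So rebuild the chart. First, make sure the random sample covers the entire herd, since dependent young gather by the water. Pull up about forty seconds of video before and after each selection frame.

Now comes the part that matters most. Watch each head move, even if you loved the screenshot, and stop where the tusk is nearest a right angle to your line of sight. You can expect to improve the view about half the time.

Divide tusk length by snout width if she faces you, or by snout depth if she is in profile. The female classes are 2, 3, 4–5, 6–9, 10–15 and over 15 years. By width, they begin at 0.10, 0.27, 0.45, 0.65, 0.94 and 1.27. By depth, they begin at 0.09, 0.36, 0.66, 1.05, 1.59 and 2.13. Use body size for calves and yearlings. If you can't measure an animal, try to call it 0–2, 3–5 or 6+ by eye, or you will disproportionately lose the youngest.

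Next, score a subsample from both screenshot and best frame. For each starting class, give the fraction that moved and the mean signed shift with a bootstrap interval, and merge the unstable classes. Don't borrow a correction factor, because the evidence is too slight. Remember also that neighboring ages overlap naturally.

And if the video has been erased? Give the agency the three broad groups, say the ages probably run young, and explain that this peak cannot establish good recruitment.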